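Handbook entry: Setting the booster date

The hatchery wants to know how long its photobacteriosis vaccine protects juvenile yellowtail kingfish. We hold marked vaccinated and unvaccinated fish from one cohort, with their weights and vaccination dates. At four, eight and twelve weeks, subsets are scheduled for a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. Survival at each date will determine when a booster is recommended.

1. Give every fish one 1–2 mm scalpel cut on the tail just before its bath, under anesthesia, with ethical approval and a blinded operator. Intact skin appears to exclude the bacterium, so even 10⁷ CFU/mL kills few fish, unpredictably. A weak challenge could then be mistaken for fading protection.
2. About three weeks before each date, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, each in about 20 cut, unvaccinated fish across two tanks. Cutting should make mortality follow dose, but evidence is limited, so include intact fish as a check.
3. Bathe for two minutes at the plate-verified concentration giving 60–80% mortality, which leaves room to see protection decline.
4. Stock both groups equally in every tank at about 22°C to balance tank effects. Uninjured fish rarely catch this infection from neighbors. Cut fish might, so hold cut, sterile-bath controls both there and on separate water.
5. Time the booster from the decline in relative percent survival, 100 × (1 − vaccinated mortality/control mortality). State that protection acting in the skin may be missed.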